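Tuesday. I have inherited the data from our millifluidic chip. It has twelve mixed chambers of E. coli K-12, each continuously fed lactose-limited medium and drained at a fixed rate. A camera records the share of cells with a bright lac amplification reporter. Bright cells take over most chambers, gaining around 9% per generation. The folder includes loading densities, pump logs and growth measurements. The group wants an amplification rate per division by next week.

My default would be Wright–Fisher at the chambers' effective population size, but these chambers are tiny chemostats and selection is strong. That model would probably get s right while overstating the rate severalfold, with an interval that misses the truth. I wouldn't see it in the residuals, because the rate soaks up timing errors. Competitions would confirm only s. So I need to model the chip.

1. I'll include ancestors, amplified cells and other beneficial mutants, growing at gᵢ = rᵢS/(S + k). Densities follow dxᵢ/dt = xᵢ(gᵢ − D), and lactose follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here r is maximum growth rate, k is half-saturation, D is dilution rate, S₀ is feed lactose and Y is yield. One generation takes ln(2)/D, and s = ln(2) × (r_variant/r_ancestor − 1).

2. I'll advance in short steps with Poisson draws for division, washout and mutation. Runs will begin at loading, with generation zero placed where the experimenters placed it.

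3. I'll sample rate and s from wide log-uniform priors, generate 50,000 runs and train a spline-flow posterior estimator. Retraining on fresh sets will show whether it is stable.

4. Each chamber gets its own fit. If late reversals distort the early portion, I'll retain just the first sweep. I'll also vary the competing mutants' rate and benefit.

5. Next I'll simulate chambers with known values near my estimates, fit both models, and log their estimated-to-true rate ratios and interval coverage. Testing Wright–Fisher against its own output would conceal the problem.

6. I'll hand over the chemostat estimate, or the Wright–Fisher rate divided by my measured ratio. The stopgap near s = 0.1 is to divide the estimate by four, the lower bound by five and the upper by three, labeled approximate. Those divisors have slim backing, and this chip needs its own.

My write-up must also say that the rate depends on the model and lacks direct confirmation.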